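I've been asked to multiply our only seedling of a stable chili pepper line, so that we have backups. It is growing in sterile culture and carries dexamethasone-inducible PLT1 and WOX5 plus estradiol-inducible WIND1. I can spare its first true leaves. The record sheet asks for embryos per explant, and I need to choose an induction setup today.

Embryo counts arise from cells starting development, whether or not they finish. In tomato, dexamethasone throughout the medium produces masses of globules that arrest, so I won't risk my few leaves that way. I'll lay them on hormone-free, inducer-free medium and top each with an alginate bead soaked in 10 µM dexamethasone. I'll include 1 µM estradiol, since beads are known to work in pepper with WIND1 co-induced. I expect few embryos, but ones that can mature. The evidence is only qualitative, so I'll record rooted plants per explant too.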